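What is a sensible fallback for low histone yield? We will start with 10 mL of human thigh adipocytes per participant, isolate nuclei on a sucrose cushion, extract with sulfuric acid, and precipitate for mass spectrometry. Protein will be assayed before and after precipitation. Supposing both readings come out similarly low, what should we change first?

**Best answer:** Most people would blame a lost precipitation pellet, but similar readings on either side of that step would clear it.

Look upstream, where you keep one fraction of a small sample and throw away the rest. Cleanups inherited from other materials often survive in a protocol after their benefit has gone, while still taking a toll on recovery.

Nuclei are normally isolated to get rid of abundant cytoplasmic protein. An adipocyte is more than 95% fat and probably has little, much of which acid will precipitate anyway. You could be discarding histones for scant benefit and concluding that you need bigger biopsies. Nobody has established where they go, and a better nuclear protocol might do better, but there is an easier option.

Leave out nuclear isolation and deal with the fat after acidifying. Give drained cells five Dounce strokes in 0.33 M sulfuric acid, trying an equal volume first. Spin at 250 × g for 10 minutes, take off the oil, and keep both the pellet and the watery layer. Mix these for 2 hours at 4°C, spin at 100,000 × g for 60 minutes, and precipitate the supernatant with 25% trichloroacetic acid. The evidence is slim, but expect around two to three times the protein, with histones still making up 60–70% of the stain on a gel.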